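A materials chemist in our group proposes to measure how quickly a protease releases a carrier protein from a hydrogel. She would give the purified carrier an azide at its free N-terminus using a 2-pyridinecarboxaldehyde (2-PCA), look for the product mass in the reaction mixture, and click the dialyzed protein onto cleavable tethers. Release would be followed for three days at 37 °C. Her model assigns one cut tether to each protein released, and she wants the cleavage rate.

The model requires one lasting attachment per protein, which a spectrum of the reaction mixture cannot establish. The cytochrome CjX183-D holds extra 2-PCA labels through dialysis, although RNase A and myoglobin do not. RNase A also loses more than half its label within two days at 37 °C. If her carrier shares these tendencies, double tethers would slow release, and label loss would imitate cleavage.

She should dialyze an aliquot for 24 hours at 4 °C and count azide labels by intact mass spectrometry, including adducts 18 Da heavier than the dehydrated form. She should then dialyze it for three days at 37 °C and count again.

A labmate asks, "Do we actually know why that cytochrome picks up a second one?"

The explanation isn't settled. Lysine is not required, because CjX183-D has none. An unusually reactive residue and a second addition at the N-terminus are both possibilities. Her choice doesn't depend on resolving that. She should cast the gels if no extras survive the cold step and enough single label lasts three days, and screen other reagents otherwise.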